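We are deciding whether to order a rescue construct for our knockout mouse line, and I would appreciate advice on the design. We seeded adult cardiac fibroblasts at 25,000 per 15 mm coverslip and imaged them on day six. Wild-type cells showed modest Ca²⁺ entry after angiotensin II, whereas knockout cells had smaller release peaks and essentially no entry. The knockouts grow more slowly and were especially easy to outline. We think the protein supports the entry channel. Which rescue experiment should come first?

Hold the order until you have compared the genotypes at equal, high density. You started near 140 cells/mm², and the slower knockouts probably stayed sparser. Sparse growth alone can make these fibroblasts myofibroblast-like, reduce release, and eliminate measurable entry. A construct that restored growth could then appear to rescue a channel.

Pre-plate fresh isolates for 24 hours, then harvest them. Spot 10,000 cells in 10 µL onto each dry coverslip, at most 6 mm across. Give them one to two humidified hours to attach before gently adding 1–2 mL of medium. For at least the final 24 hours, substitute 0.01% bovine serum albumin for serum.

Image patch centers at the same culture age. Confirm that nuclear counts match and exceed roughly 300/mm², and stain companion coverslips for α-smooth muscle actin. That figure has limited support, so try several densities if wild-type entry remains weak.

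If knockout entry recovers, density is the likely explanation. If the deficit persists with matched counts and similarly low staining, the rescue is worth pursuing.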